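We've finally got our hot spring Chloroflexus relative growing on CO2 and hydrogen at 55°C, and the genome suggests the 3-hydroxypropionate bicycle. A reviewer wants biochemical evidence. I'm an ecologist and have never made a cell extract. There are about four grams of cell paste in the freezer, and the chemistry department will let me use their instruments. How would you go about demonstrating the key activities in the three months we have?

I'd target malonyl-CoA reductase and propionyl-CoA synthase, the two signature enzymes. Both can be followed as NADPH consumption at 340 nm in a heated spectrophotometer. Order substrates now, recruit a biochemist for a few afternoons, and practice on Chloroflexus aurantiacus, ideally grown autotrophically, as your positive control.

Split your paste while frozen into half-gram portions. Sonicate one on ice in 1 to 2 mL of 50 mM Tris, pH 7.8, with 2 mM DTT. Ultracentrifuge if possible to remove pigmented membranes, desalt, measure protein and assay that day.

Work at 55°C with buffer adjusted to pH 7.8 at that temperature, 5 mM MgCl2, 0.3 mM NADPH and roughly 0.1 to 0.5 mg protein per mL. Start the reductase with 0.3 mM malonyl-CoA. For the synthase, include 3 mM ATP, 0.5 mM CoA and 10 mM KCl, then add 1 mM 3-hydroxypropionate. Record the baseline first, because NADPH decays when hot. Include boiled extract and substrate omissions, and show that doubling the extract doubles the rate.

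Spend month one practicing, month two measuring, and month three confirming products by LC-MS, which is also your fallback for weak signals. To support the second cycle, look for methylmalyl-CoA and mesaconyl-CoA formation from propionyl-CoA and glyoxylate. CoA products may hydrolyze in hot extract before they accumulate, so if one is missing, ask the chemists to look for its free acid (mesaconate for mesaconyl-CoA, for example) rising over time. Start more cultures now for biological replicates and, if the assays fail, proteomics.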